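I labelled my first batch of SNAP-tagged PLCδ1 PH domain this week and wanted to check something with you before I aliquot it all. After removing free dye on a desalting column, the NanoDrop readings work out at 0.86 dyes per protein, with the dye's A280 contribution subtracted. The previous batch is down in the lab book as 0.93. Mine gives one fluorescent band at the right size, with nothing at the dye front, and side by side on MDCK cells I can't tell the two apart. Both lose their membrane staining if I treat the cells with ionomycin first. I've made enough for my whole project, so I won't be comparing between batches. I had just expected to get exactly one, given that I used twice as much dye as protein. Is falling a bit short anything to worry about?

No, 0.86 is a good result, so go ahead and aliquot it. SNAP has one reactive site, which makes one dye per protein the ceiling however much you add. A small fraction of the tag is usually inactive, and uncertainty in the extinction coefficients and A280 correction can easily cover the gap between 0.86 and 0.93.

Your other checks are the ones that matter. The gel shows intact labelled protein without detectable free dye, the staining matches the previous batch, and its loss after ionomycin is what you expect when PLC consumes PI(4,5)P2. The little unlabelled protein present won't matter at normal working concentrations, and relabelling would mostly just cost you material.

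Make single-use aliquots in low-binding tubes, keeping the stock concentrated and including about 10% glycerol if your usual storage buffer has no cryoprotectant. Snap-freeze them and store them in the dark at −80°C, ideally split between two freezers, since this is your whole project's supply. When you thaw one, spin it cold at top speed in a microfuge for ten minutes and use the supernatant, which keeps bright specks out of your images.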